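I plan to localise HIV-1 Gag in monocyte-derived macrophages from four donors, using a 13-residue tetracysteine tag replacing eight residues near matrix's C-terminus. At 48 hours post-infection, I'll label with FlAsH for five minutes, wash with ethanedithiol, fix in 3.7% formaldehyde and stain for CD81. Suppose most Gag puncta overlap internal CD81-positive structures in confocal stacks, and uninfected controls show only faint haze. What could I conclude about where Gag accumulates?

Let's follow Gag from the ribosome. It is myristoylated, binds membrane and assembles. Could our tag misdirect it? The targeting signals lie towards matrix's N-terminus, while we're adding a net five residues to its flexible, tolerant tail. Rerouting most Gag would take a major defect, which is unlikely there.

After budding, protease cuts Gag and our tag stays with matrix, so FlAsH can report both precursor and retained particles, provided the cysteines remain reduced. Particles released into the medium wash away, and diffuse cytosolic Gag contributes few puncta. Ethanedithiol strips loosely bound dye, and formaldehyde holds the remaining protein in place. With only haze in uninfected cells, we can trust the puncta as concentrated, cell-associated Gag or its matrix product.

Finally, we score overlap. Could something that looks internal still be surface membrane? In macrophages it often is, because CD81-rich pockets can connect to the exterior through channels too narrow for confocal imaging. That limits what we call the compartment, but leaves the overlap intact.

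We can conclude that, at 48 hours, punctate Gag accumulates mainly in apparently internal CD81-positive structures, consistent with macrophage virus-containing compartments. We haven't shown that these are endosomes, or that the Gag first assembled there.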